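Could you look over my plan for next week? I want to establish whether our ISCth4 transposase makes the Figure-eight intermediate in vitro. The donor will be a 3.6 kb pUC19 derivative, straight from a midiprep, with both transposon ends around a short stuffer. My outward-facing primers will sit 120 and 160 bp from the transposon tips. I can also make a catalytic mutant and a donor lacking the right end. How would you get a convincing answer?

I would make one major change, which is to linearize the donor before it meets the enzyme. Midiprep DNA is mostly supercoiled. ISCth4 produces detectable junctions on linear donor and none detectable on the same plasmid supercoiled, so your present plan could make good protein appear dead.

Start with your map. If ScaI cuts only once, clear of both ends, their flanks and the stretch you will amplify, use it. Otherwise choose another single cutter that meets those conditions. Check the digest on a gel and clean up the DNA. Treat the one-end donor identically.

Set up 100 μl containing 500 ng of cut donor, 500 nM transposase and 5 mM magnesium acetate, and leave it at 37°C for 18 hours. This recipe works, although it has not been shown to be the best. Add two separate negative controls, one with active enzyme and the cut one-end donor, and one with the catalytic mutant and the cut two-end donor.

Joining will still be inefficient, so take 5 μl of each stopped reaction through 35 PCR cycles. Your product should be 120 + 160 = 280 bp, plus a short spacer. Expect bands of other sizes even without joining. Clone the correct band and sequence about two dozen colonies, as most may be something else. Look for the two ends separated by a spacer that matches a donor flank.

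Supercoils may obstruct the bending that brings an end into the active site, or an opened circle may help the enzyme load or the ends align. That question is open, and cutting covers both possibilities. The benefit is established for just one donor and cut site, so your sequences will be the confirmation for this construct.

If you move on to integration, leave the target supercoiled, since it reacts much faster than linear target. For next week, begin with the donor digest.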